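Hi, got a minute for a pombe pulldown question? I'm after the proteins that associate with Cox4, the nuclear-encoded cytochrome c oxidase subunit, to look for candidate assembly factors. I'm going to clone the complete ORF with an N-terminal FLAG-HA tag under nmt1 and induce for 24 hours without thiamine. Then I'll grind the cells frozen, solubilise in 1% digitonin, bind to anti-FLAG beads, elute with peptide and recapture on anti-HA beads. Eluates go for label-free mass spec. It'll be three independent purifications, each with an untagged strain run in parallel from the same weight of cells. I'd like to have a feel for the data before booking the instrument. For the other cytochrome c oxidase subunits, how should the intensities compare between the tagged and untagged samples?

Let's draw the protein from its N-terminus: FLAG-HA, then the mitochondrial targeting presequence, then mature Cox4. Cox4 is made in the cytosol and imported into the matrix, where the presequence is cut off before it joins the oxidase.

That leaves our construct two fates. The tag, with FLAG's acidic residues ahead of a positively charged targeting helix, may block import, leaving tagged precursor outside the mitochondria. Or the protein gets in, and processing removes the tag along with the presequence. Either way, the Cox4 in assembled oxidase is untagged, and gentle digitonin extraction cannot help us capture it.

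Could some uncleaved precursor assemble, or bind subunits after lysis? Perhaps a trace, but we would need a substantial pool surviving two captures, and that is unlikely.

So we should expect the other oxidase subunits to be absent or at similar background intensities in tagged and untagged samples. We may still see plenty of Cox4, with cytosolic chaperones and proteasome components. Before booking, let's move the tag to the C-terminus, ideally at the native locus, and check that the protein is processed, supports respiratory growth and brings down Cox2. With that bait, we should see strong enrichment of the other subunits.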